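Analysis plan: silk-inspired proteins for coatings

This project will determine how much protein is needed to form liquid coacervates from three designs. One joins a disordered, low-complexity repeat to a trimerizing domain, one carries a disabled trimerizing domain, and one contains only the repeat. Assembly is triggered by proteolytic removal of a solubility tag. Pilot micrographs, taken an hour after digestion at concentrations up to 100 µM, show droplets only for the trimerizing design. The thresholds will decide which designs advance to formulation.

A solution of weakly interacting disordered protein can be above its threshold and still remain clear for 10–12 hours after complete tag removal. Ranking the designs from the pilot could therefore eliminate usable material. The two negative pilot series will be recorded as having no droplets at one hour, with undetermined thresholds. They will contribute no lower limits or ratios.

**Samples.** The two weaker designs will be concentrated before tag removal, and their series extended to at least 300 µM where solubility permits. Chambers will be sealed directly after protease addition to prevent water loss and held at 22°C in a common buffer. Parallel aliquots will be run on gels to verify cleavage.

**Primary endpoint.** All three designs will be compared at an identical incubation time of at least 12 hours, dictated by the slowest design. This requirement takes priority over throughput. Earlier images will describe kinetics only, and a monomeric size-exclusion peak will not justify stopping early, since it can precede condensation by hours.

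**Adequacy of the wait.** The 12-hour minimum is borrowed from limited experience with prion-like domains and may not suit these repeats. We will therefore image again at 24 hours. If any design's lowest positive concentration is still decreasing, incubation will continue and the endpoint will move later for all three.

**Scoring.** A chamber will count as positive when it contains round droplets. Fibrils and irregular aggregates will be recorded separately.

**Reporting.** Each threshold will be given as a range from the highest clear concentration to the lowest positive one, accompanied by incubation time, temperature and buffer composition. Values will be labeled apparent unless the supernatant concentration proves constant over time and across total protein loadings. Designs will be selected for formulation using only the ranges from the shared late endpoint.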